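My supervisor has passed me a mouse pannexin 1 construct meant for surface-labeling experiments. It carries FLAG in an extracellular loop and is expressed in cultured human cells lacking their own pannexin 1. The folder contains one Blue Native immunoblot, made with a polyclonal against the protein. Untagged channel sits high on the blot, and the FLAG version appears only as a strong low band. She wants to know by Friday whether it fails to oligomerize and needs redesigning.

I can't reject it on this evidence. That strong low band shows that the polyclonal recognizes the small form, but it could still be blind to the tagged oligomer. I'll divide one lysate between two native blots and use anti-pannexin on one and anti-FLAG on the other. A specific high band on either means some oligomer exists. Since FLAG detection could fail as well, I'll also record currents from tagged, untagged and empty-vector cells. I will call oligomerization impaired only if both probes show just small forms and the currents change accordingly.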